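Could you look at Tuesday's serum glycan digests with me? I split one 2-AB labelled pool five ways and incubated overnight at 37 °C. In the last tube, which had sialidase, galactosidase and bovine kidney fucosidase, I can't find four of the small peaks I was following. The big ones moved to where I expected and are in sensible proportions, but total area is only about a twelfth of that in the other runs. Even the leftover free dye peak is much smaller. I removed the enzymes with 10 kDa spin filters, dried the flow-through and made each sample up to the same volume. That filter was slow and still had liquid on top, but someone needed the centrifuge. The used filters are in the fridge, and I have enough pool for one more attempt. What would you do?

Most of your sample is probably still on top of that filter. Free dye isn't affected by the enzymes, so its loss alongside the glycans points to poor recovery. The big peaks show that digestion worked, and at a twelfth of the signal, the small ones have probably dropped below detection.

I'd rescue it before touching the remaining pool. Add 100 to 200 µL of water to the filter, pipette gently over the membrane and spin at its rated speed until only the hold-up volume remains. Repeat twice. If it's still slow, transfer the liquid and rinses to a fresh, prerinsed filter, since three enzymes' worth of protein may have clogged it.

Combine the washes with what remains of the first filtrate, dry and make up to your usual volume. Dissolve in the water portion before adding acetonitrile, because glycans redissolve poorly in high organic solvent.

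If the washes add little signal, check for a short injection by looking at the vial's fill level and for bubbles, then reinjecting alongside a good digest. If total area recovers but those four peaks remain absent, they have probably been digested and merged with other products, so check their predicted positions.

Only repeat the digest if recovery stays poor, and then spin to completion and include two washes.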